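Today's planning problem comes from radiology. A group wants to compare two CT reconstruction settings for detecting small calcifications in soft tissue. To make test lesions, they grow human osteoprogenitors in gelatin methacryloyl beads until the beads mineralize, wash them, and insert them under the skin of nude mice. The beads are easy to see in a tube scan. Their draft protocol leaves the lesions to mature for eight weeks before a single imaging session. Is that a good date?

By eight weeks, both settings could fail because there is nothing left to detect. We tend to imagine mineral seeding more mineral, but these beads carry no added osteoinductive factor. Under the skin, their mineral can be visible for three weeks and then be resorbed after about five.

So move the imaging session into weeks 1 to 3, and collect the beads by week 3 for histological confirmation. To help them show up early, supplement the osteogenic medium with supersaturated calcium and phosphate for the first three days of induction. Remember, though, that a bright bead in a tube tells you nothing about how long it will last.

If the group needs lesions it can revisit for months, it should add BMP-2 at implantation, accepting that the lesions will become bone.

This timing rests on limited evidence and may shift with donor, gel and mineral load. Check it by scanning a few mice weekly through week 5, with a fixed threshold and a hydroxyapatite phantom, and image before the mineral falls substantially.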